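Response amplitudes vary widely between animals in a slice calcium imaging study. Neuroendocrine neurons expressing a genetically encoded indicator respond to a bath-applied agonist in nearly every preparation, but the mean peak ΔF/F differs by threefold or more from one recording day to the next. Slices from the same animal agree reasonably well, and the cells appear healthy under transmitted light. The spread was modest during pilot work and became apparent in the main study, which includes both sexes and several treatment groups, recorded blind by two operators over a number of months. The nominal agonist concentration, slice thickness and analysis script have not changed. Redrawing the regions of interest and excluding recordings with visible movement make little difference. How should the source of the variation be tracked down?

My first suspect is indicator expression, particularly if it is virally delivered and the injection interval or virus lot has varied. Overexpression buffers calcium, while weak expression lets background dilute ΔF/F.

Plot each animal's mean against expression time, lot, date, operator, agonist batch, sex and cycle stage, keeping treatment coded. Then compare background-subtracted resting fluorescence at matched settings and any KCl responses. If treatments include gonadectomy, check indicator protein before blaming brightness on expression. Gonadectomy can brighten resting arcuate kisspeptin neurons, though other cells may differ, and a higher baseline shrinks ΔF/F for the same rise.

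If KCl and agonist responses vary together, look for filled nuclei and changed illumination, then standardize expression time and optics. If only agonist responses vary, a pattern by date suggests degrading stock, so use single-use aliquots. A pattern by sex, stage or treatment may be real biology and belongs in your model.

If the records are inconclusive, have both operators record slices from the same animals with fresh agonist, finishing with KCl.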